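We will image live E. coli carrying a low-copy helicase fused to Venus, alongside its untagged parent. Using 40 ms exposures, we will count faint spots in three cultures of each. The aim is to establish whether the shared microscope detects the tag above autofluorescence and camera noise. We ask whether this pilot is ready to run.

**Review:** The control lacks the entire fusion, so effects of its two halves can't be separated. That misleads when one half gets the credit, as when a candidate gene activator is praised for expression driven by its DNA-binding partner, TetR. Similarly, Venus alone can give apparently fixed foci in about 30% of cells. Results vary by lab, so binding studies should check for it.

This pilot, however, asks only whether the tag is visible. A spot from unbound Venus answers that as well as one from bound Venus, and untagged cells measure exactly the relevant background. Run it as written, with identical settings, and report a reproducible excess as detection of the tag.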